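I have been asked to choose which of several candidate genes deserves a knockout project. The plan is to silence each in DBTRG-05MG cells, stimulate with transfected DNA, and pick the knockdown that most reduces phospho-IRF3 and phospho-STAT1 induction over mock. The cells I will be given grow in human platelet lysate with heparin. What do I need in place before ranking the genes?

A quick ranking would treat my mock wells as resting, and could send us after the wrong gene. Lysate with heparin already raises IRF3, STAT1 and STAT2 phosphorylation in this line, even at 2.5% lysate, and dividing by mock hides that.

I will move everything to 10% fetal bovine serum without either supplement, then compare unstimulated phospho-STAT1 with serum cultures never grown in lysate. If they match, I will start silencing. If mine are higher, I will try two or three serum passages and recheck. If they are still higher, I will rank the genes in never-exposed stock.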